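At a glance, I'd take a flat target-to-GFP ratio to mean that extra threonine transfer RNA did nothing for the target gene. But the GFP control can rise too, possibly because that RNA reads additional codons, and the gains cancel.

My other reading concerned Fura-2, a calcium dye read as a ratio of two signals. They can fade unequally, pulling the ratio down so that peaks look smaller. Both methods trust a reference that doesn't behave as assumed.

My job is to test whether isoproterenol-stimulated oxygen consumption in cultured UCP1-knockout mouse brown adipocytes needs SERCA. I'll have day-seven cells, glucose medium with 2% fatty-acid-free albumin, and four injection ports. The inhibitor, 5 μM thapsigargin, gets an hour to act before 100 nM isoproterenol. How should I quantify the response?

Any response needs a starting level, and mine has an hour in which to move. Like GFP, it can respond to the treatment: thapsigargin can raise resting respiration in these cells without altering the peak. Subtracting that raised level would make an intact response look inhibited. Unlike dye fading, this shift begins only with the drug, so I can't extrapolate it from earlier readings.

I'll record the untreated baseline B, inject drug or vehicle, read every six minutes for an hour to get D, then stimulate to get peak P. I'll report D − B separately and subtract no inhibitor-only wells. The sensitive fraction is 1 − (P − B)drug/(P − B)vehicle. Only a fall in P − B, with toxicity excluded, will count as dependence.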